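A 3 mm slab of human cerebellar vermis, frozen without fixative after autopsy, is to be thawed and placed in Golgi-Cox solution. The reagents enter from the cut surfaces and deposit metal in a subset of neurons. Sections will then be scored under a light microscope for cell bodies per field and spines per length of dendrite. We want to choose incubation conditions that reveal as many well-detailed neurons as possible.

Suppose thawed neurons self-digest at rate k until stain arrives at time t. In this simple model, the surviving fraction is exp(−kt). Warming shortens t, but enzymatic decay generally accelerates more steeply than diffusion, so kt rises and survival falls. Therefore replace room-temperature incubation with a dark ice-water bath, using chilled solution throughout. Since cold also slows filling, allow 30 days. Expect several times more neurons and many more spines, with somewhat shorter visible dendrites. The mechanism is probable rather than proven, so check the gain on adjacent pieces.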